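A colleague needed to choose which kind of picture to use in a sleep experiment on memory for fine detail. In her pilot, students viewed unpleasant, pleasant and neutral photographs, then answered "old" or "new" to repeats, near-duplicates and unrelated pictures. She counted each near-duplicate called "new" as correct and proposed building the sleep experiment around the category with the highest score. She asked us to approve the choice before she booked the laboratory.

The pilot cannot support that choice yet. A student may call a near-duplicate "new" after spotting the change, or because the original never came to mind. Her score rewards both, so a category could win by being hard to retrieve. She should repeat the pilot with "old," "similar" and "new" as answers. For each student and category, she should calculate P(similar | near-duplicate) − P(similar | unrelated picture), giving no credit for "new." This score can put emotional and neutral pictures in the opposite order, so the booking should wait for it.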